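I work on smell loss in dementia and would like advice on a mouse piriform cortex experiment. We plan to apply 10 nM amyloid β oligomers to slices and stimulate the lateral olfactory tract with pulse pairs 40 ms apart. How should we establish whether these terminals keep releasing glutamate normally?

Most people would compare paired-pulse ratios and accept a match as normal release. At mouse hippocampal synapses, though, low oligomer doses can increase release without changing that ratio. In your pathway, assume neither that this happens nor that the ratio is dependable. Findings differ across labs and doses, so check your own tissue by imaging. Load terminals with FM1-43, wash with ADVASEP-7, and image every 15 seconds during 5 Hz unloading. Call release normal only if oligomer and vehicle half-lives closely agree.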